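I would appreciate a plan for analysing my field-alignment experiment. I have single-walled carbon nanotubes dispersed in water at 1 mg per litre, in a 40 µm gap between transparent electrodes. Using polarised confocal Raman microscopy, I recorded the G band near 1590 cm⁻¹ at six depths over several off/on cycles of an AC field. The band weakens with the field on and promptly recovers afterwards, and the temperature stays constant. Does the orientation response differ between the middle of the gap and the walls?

Calculate the background-subtracted G-band ratio I_off/I_on at each depth and compare those ratios directly. Use the same stage position, polarisation, laser power and exposure for both members of each pair.

The case in which this would mislead is a liquid crystal cell. There the bulk medium reorients, its refractive index changes, and the focus shifts by a depth-dependent amount. One must then normalise to a polarisation-insensitive band of the liquid crystal before comparing anything. Your sample is water containing about one part per million of nanotubes. Aligning so little material leaves the index effectively unchanged, and absorption over 40 µm is negligible. Any loss of signal with depth is therefore the same in both field states and cancels in the ratio.

Average the ratios over your cycles, and plot them against depth with confidence intervals. A larger ratio indicates a greater loss of alignment along the laser polarisation. Report a difference between the middle and the walls if it exceeds the uncertainty, bearing in mind that a wall layer thinner than your depth resolution could go unseen.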